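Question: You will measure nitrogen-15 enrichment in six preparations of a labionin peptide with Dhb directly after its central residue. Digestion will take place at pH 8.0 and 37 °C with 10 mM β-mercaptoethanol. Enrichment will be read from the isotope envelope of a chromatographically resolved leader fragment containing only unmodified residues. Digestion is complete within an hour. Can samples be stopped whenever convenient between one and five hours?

Model answer: Unequal digestion is no concern, since it is complete by the earliest stop.

Variable waiting can matter when a constrained group shares a tube with something that attacks it. Rings can hasten such reactions, probably through distortion, and labionin can activate its adjacent Dhb enough for thiol adduct to rise from about a third to over 70% across this window. Any measurement of the unmodified ring fragment would then depend on timing.

This measurement, though, comes from a separate fragment with no Dhb. Addition to the ring may well occur, but it cannot change the proportion of nitrogen-15 in the leader. Stop the digests when convenient within the window, run them as one batch, and calculate enrichment from the leader's envelope as usual.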